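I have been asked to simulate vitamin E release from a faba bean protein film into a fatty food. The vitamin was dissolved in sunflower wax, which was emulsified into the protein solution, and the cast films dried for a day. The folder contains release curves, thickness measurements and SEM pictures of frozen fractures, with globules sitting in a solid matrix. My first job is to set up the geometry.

Most people would start by measuring the globules and scattering matching spheres through a slab. But fracture SEM chiefly shows relief and can miss wax-rich skins. If those exist, some vitamin starts at the surface, and my fitted diffusion coefficient would mislead.

I will request an identical casting with Sudan III in the wax, then compare its cross-sections with unwaxed film by light microscopy. I also need SEM of each face, including the bottom, since wax can accumulate there too. Colored bands mean adding surface layers. Uniform color and matching surface evidence would justify spheres alone.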